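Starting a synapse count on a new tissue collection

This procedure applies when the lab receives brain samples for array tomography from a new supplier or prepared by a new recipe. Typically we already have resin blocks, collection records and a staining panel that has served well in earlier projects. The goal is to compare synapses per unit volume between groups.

1. Rescreen sibling clones, meaning those from the same immunization, on the exact material you will count. A trusted clone can fail almost totally while its siblings work. PSD-95 clone K28/43 labels mouse and surgical cortex but gives virtually no specific signal in identically processed autopsy cortex, which mimics massive synapse loss.

2. Build the shortlist from the collection records. For autopsy cortex, take K28/77 first, then K28/74 and K28/37. For osmicated tissue, where K28/43 labels nonspecifically, take K28/38, K28/74, K28/86 and K28/91. Blots and conventional staining predict performance in resin poorly.

3. Request archived siblings before altering the protocol. Gentler fixation may cost you other targets, and stripping resin harms ultrastructure.

4. If there are dozens of candidates, narrow them on cells to save tissue. Transfect about half of a COS-1 culture with the target and a marker. Three days later, pellet, fix and embed it like the brain samples. Stain 400 nm sections in 96-well plates, score selectivity for marked cells from 0 to 4, and keep scores of 2 or more. Expect a little over half of these to work on brain, and a few good clones to be missed.

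5. Titrate on serial 70 nm sections from several donors, because cells do not model postmortem change. Co-stain with synapsin and an independent antibody to the target. Genuine puncta usually occupy at least two sections, border presynaptic label and avoid nuclei and the wrong synapse type. Exclude lipofuscin, which fluoresces by itself.

6. Define synapses with the reference marker. Rank clones on sensitivity (synapses detected per volume) and specificity (synapses detected divided by all the clone's puncta), since either alone can flatter a poor antibody.

7. Use one clone for all groups, and repeat any density drop with a second. The autopsy recommendations rest on slim, qualitative evidence, so apply no correction factor and do not assume that surgical densities are recovered.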